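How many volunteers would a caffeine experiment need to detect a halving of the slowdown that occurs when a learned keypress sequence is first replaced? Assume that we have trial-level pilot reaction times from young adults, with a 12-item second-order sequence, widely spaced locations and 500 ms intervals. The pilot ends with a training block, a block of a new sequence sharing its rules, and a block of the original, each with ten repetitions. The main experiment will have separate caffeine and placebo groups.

Ignoring drift, let trained reaction time be B. Transfer repetition i takes B + cᵢ, and return repetition i takes B + rᵢ. Subtracting the neighbouring blocks' average gives

W = mean(c) − mean(r)/2.

The initial cost is C = (c₁ + c₂)/2, so

C − W = [C − mean(c)] + mean(r)/2.

Recovery during transfer makes the first term positive, and lingering return slowing makes the second positive. Either leaves W below C. Both are plausible, since gaze can start shifting within about two or three repetitions of either change, but their size isn't established.

Therefore keep W and plot median correct reaction time by repetition. In each block, take the first two repetitions minus the last two, then subtract the training difference from the others.

If early slowing is meaningful, try estimating C as the first two transfer repetitions minus the last training block's first two. This estimate is unvalidated and noisy, so check split-half reliability.

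For 80% power at two-sided 5% significance, each group needs roughly n = 16s²/d², where d is half the score and s is its between-person standard deviation. If early slowing is clear, calculate n for both scores and recruit the larger number. Otherwise use W, noting possible understatement if the curves are noisy.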